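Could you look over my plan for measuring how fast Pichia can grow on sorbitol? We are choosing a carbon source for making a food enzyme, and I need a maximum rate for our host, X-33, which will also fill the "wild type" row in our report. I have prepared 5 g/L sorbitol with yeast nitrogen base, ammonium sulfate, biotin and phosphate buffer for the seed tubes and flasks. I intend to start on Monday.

Put L-histidine into both the seed tubes and the flasks before you start. A C557G substitution weakens His4 in X-33, so you could otherwise blame sorbitol for slowness caused by making histidine.

The penalty on sorbitol is uncertain, so run replicates at 0, 40 and 80 mg/L. Take each exponential slope of ln(OD) versus time, and quote the plateau value, going higher if 80 beats 40.

Fill your wild-type row using Y-11430 (CBS7435). Even when supplemented, your host differs from it by over 70 other mutations passed down through GS115.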